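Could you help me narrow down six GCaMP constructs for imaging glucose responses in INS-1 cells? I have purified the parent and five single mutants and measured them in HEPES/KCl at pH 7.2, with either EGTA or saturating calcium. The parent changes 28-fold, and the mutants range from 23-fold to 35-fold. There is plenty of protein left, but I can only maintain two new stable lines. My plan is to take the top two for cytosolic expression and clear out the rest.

Use some of that spare protein to rank all six with magnesium before clearing anything out. Your buffer omits it, but the sensors will meet around 0.5–1 mM free Mg²⁺ in cytosol. Millimolar magnesium can make the calcium-free state several times brighter while the saturated state is unaffected. Even single mutants can differ sharply in this respect, so your last-placed protein could be the best in cells.

First, prepare four solutions at pH 7.2: calcium-free and calcium-saturated, each with and without 1 mM free Mg²⁺. Use a chelation calculator to set the totals, and read every protein at the same concentration.

Second, divide saturated by calcium-free fluorescence to obtain R, and order the constructs by R with magnesium. This is the step most likely to change your shortlist. Also divide each baseline with magnesium by its baseline without, to see which proteins are susceptible. Check the order at 0.5 and 2 mM.

Third, titrate calcium with magnesium present to obtain Kd and the Hill coefficient n, adding kinetics if you need to resolve fast oscillations. Competition can shift affinity, so magnesium-free constants are unsafe here.

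Fourth, insert your cells' resting calcium c into θ = cⁿ/(Kdⁿ + cⁿ), and predict maximum ΔF/F₀ as R/[1 + (R − 1)θ] − 1. Rely mainly on ratios between constructs.

Fifth, compare saturated brightness, so that you do not choose a wide-range sensor too dim for your microscope.

Finally, transiently express the leaders alongside the parent in INS-1 cells, and apply glucose followed by ionomycin. Flat tops or non-exponential decays may signal saturation, so compare them with the ionomycin maximum. The supporting evidence covers only a few related sensors under narrow conditions, and advantages need not carry across cell types. Choose your two stable lines after this check.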